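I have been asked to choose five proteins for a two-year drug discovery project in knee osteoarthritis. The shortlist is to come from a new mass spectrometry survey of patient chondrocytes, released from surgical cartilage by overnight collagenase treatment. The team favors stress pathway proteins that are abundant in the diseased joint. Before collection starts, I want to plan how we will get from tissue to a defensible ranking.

The overnight step stands out, because we would be ranking stress proteins in cells that have had hours to react to isolation. Live chondrocytes change expression in that digest. They finish with about a hundredfold more HMOX1 than cells fixed beforehand, and hundreds of other proteins differ, largely upward. Most of the proteome shows no clear change, but it would take only a few induced proteins to misdirect my shortlist.

Nothing in the survey requires viability, so my priority is to fix the tissue first. After freezing a piece undigested, I will put 1.5 g of fragments into 0.1% paraformaldehyde for 2 hours at 4°C and rinse them in PBS. I will follow with 0.1% pronase for 1 hour and 0.1% type I collagenase overnight with agitation. Both go in high-glucose DMEM with 10% fetal bovine serum at 37°C. Washed cells go into 5% SDS buffer, and I can expect around 7,000 proteins to choose from.

I will not label their copy numbers as native. Some protein may wash out of fixed cells during digestion, although that is only conjecture so far.

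If the team prefers its current isolation, I will split tissue from three or four donors, fix the halves before and after digestion respectively, and blot equal cell counts for likely candidates and HMOX1. Candidates that match, alongside much lower HMOX1 with early fixation, can stay on the old digest, though both halves could have shifted together. Matching HMOX1 as well would suggest possible fixation failure and send me to undigested tissue. A consistent candidate gap beyond 1.5-fold means fixing first and checking intact cartilage, since the blot cannot tell me which half is wrong.

I will build the ranking from cartilage fixed first and nominate only proteins that I can confirm in the undigested pieces.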